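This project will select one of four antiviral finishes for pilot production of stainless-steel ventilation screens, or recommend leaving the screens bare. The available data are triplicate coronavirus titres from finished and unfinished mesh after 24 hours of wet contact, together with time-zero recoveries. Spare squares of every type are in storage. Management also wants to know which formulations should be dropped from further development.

No formulation will be dropped solely for failing to beat bare mesh. Steel filter can itself lower recovery of a susceptible virus by several log, concealing an active finish.

We will first compare incubated bare mesh with time zero. A loss well above 1 log, or titres near the detection limit, will trigger a rerun including three identically treated sterile plastic dishes.

From mean log₁₀ titres per cm², we will tabulate natural decay (time zero minus plastic), steel activity (plastic minus bare), article activity (plastic minus finished) and standard reduction (bare minus finished). Article activity will be marked as nonstandard and may include a contribution from exposed steel. If plastic titres also collapse, contact will be shortened.

If the steel proves active, we will dry 75 µL inocula on 2.5 cm squares and on plastic in a safety cabinet for about three hours, then titrate. Finishes will be ranked on bare minus finished, provided bare mesh stays near plastic.

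The production recommendation will weigh wet and drying results separately against service conditions, since an active finish can still underperform bare steel.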